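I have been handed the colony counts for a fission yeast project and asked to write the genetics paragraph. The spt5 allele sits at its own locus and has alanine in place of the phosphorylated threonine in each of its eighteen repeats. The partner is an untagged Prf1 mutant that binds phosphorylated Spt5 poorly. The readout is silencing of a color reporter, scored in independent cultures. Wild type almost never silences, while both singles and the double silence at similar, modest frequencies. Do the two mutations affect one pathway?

My first thought is whether the double contains only the two changes on its label. Repeat substitutions are often built on shortened arrays, and the missing repeats then act as a third mutation that can turn epistasis into synergy. This allele has eighteen repeats, which is the native number for fission yeast Spt5. Length is unchanged, so I have nothing to rebuild and can do the ordinary analysis.

Background is negligible, so I will call the single-mutant frequencies a and b and compare the double with two expectations. Independent action predicts a + b − ab. Epistasis predicts about max(a, b). I will calculate these across the independent cultures and show the uncertainty, because modest frequencies can leave the predictions close together.

The double resembles the singles, which points to epistasis and fits the binding defect. Provided the uncertainty excludes independence, I will write that the data support Spt5 phosphorylation and Prf1 binding acting in a shared pathway. Otherwise I will say that the counts are consistent with that model but cannot distinguish the two.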